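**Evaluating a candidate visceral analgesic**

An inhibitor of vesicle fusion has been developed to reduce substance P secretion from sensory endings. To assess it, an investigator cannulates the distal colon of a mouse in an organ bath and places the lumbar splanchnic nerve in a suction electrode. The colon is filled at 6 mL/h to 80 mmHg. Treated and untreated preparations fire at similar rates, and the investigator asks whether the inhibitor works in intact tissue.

The telling detail is the filling rate, which ends the stimulus in about 100 seconds. Firing during so brief a ramp has no detectable substance P component, leaving the inhibitor little to remove. During prolonged, high-pressure distension, that component supplies roughly a third of the response.

The experiment should therefore be repeated at 1 mL/h, with atropine and nifedipine (10 µM each) in the bath. Record two stable reference ramps from 0 to 40 mmHg. Then expose separate preparations to inhibitor, vehicle or the NK1 antagonist aprepitant (10 µM). With treatment continuing, distend once from 0 to 120 mmHg, aiming for about 10 minutes.

Express the response as 100 × (firing − resting firing) / (peak increase during the second reference ramp). Compare the areas under the pressure-response curves, and verify that compliance is unchanged.

Support for this approach is limited, and the contributions of duration and pressure have not been separated. Aprepitant provides the local check, because a negative result for the inhibitor is informative only if the antagonist reduces firing.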